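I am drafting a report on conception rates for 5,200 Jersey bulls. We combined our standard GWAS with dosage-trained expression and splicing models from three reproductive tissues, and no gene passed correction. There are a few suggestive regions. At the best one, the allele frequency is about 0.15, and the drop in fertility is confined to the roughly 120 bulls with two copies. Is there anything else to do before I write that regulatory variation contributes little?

That conclusion could mistake lost power for absent biology. Your best locus looks recessive, and additive coding preserves only about 2q/(1+q) of its chi-square, roughly a quarter at your frequency q.

Repeat the relationship-adjusted GWAS with an indicator for reference homozygotes, then one for alternate homozygotes, requiring minor allele and tested homozygote frequencies above 0.5%. Take the lower P value at every variant, changing the effect's sign when the reference indicator wins.

If the peaks grow, put these statistics, without thresholding, through both S-PrediXcan and coloc.abf. Leave your expression and splicing models as they are. Each allele copy can shift splicing even though fertility falls only with two, so both inputs track the same haplotype. Regressing fertility on predicted expression would remain additive.

Keep Bonferroni-significant genes with PP.H4 above 0.8, using windows of ±5 Mb around peaks with P < 5×10⁻⁸. Try every tissue, and confirm that conditioning on the best colocalized variant removes the peak. Evidence for this approximation is thin and its P values can be optimistic, so check for inflation outside the peaks.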